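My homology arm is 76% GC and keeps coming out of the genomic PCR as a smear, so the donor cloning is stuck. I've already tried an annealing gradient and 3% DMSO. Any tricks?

Try 1 to 1.5 M betaine with a polymerase suited to GC-rich templates, such as PrimeSTAR GXL or KOD Xtreme. Q5 with its GC enhancer in place of betaine is also good. For Q5, use about 50 ng of genomic DNA, denature at 98°C for three minutes initially and 20 seconds per cycle, and stop at 30 to 32 cycles, since overcycling worsens smears.

If it still smears, amplify with fresh primers in less GC-rich flanking sequence, then nest your cloning primers on a 1:100 dilution. A BAC covering the locus is an even cleaner template.

After that, I'd shorten the arm to avoid the worst stretch, as 300 to 500 bp often suffices with CRISPR, or order it as a cloned synthetic gene.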